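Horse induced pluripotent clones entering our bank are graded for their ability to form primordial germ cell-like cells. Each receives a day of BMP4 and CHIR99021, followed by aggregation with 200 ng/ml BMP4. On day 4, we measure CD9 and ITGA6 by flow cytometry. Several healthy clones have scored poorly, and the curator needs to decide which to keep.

1. Retest each clone with zero aggregate BMP4 as a fully replicated candidate, alongside 20, 60 and 200 ng/ml. After BMP4 and a WNT agonist, further BMP4 can suppress induction, making capable clones look poor.
2. Keep BMP4 in preinduction, since specification still needs BMP.
3. Gate using undifferentiated cells and staining controls. BMP4-free aggregates cannot define background because they may perform best.
4. Grade each clone at its best dose, verifying sorted cells by SOX17 and TFAP2C staining. The evidence is thin and comes from rhinoceros, so repeat the titration before deciding.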